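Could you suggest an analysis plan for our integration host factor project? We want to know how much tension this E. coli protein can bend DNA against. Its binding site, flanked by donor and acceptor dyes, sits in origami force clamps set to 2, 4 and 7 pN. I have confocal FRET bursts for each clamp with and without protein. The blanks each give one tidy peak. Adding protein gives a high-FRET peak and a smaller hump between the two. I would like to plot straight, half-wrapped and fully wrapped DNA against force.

Every sample in which you have seen that hump contains both protein and origami. That combination can produce intermediate FRET unrelated to bending, and your blanks cannot reveal it because they lack one of the two ingredients. Hold off on calling it half-wrapped.

1. Most importantly, measure the same labelled binding site as a free duplex, with and without protein. Keep the buffer, concentrations and burst selection unchanged. This locates the straight and bent peaks and shows whether the hump needs the carrier.

2. Cut the spring strand to make a zero-force clamp, and measure that with and without protein too. It separates the presence of origami from tension.

3. Compare the hump across all clamps, ideally adding another sequence and another protein. If it is missing from the duplex but persists on origami, even at zero force, treat it as background. If it occurs on the duplex or follows force or added factors systematically, leave its area free and investigate dye effects, real partial wrapping or exchange on the burst timescale or faster.

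4. If it is background, fit the blanks with one Gaussian. Fit protein samples with straight and bent Gaussians plus a middle one of fixed area, chosen from normalised histograms whose outer peaks are well separated. Leaving it out can distort those peaks, and letting it float can steal real signal.

5. Plot f = A_bent/(A_bent + A_straight). Counting a background share m as bent would add m(1 − f), making the protein look most misleadingly strong where it barely bends the DNA.

6. Inspect the residuals in every condition, and repeat the fits over a plausible range of fixed areas. Report the component and controls without assigning it a wrapping state.

The cause of such background is unknown, so your own controls must establish whether you have it, where it lies and how large it is.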